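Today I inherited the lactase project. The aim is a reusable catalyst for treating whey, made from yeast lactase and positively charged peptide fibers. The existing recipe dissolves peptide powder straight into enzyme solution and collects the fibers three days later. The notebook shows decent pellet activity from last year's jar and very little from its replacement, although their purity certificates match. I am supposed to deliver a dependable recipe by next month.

I could blame the supplier, but purity says nothing about assembly. Stored powder can partly assemble, so the new jar may release more monomer, and monomer can inhibit an enzyme that tolerates finished structures. That is known for RubisCO with a few peptides, so I need to check lactase myself. I will assay it alone, with freshly dissolved peptide, and with isolated fibers, matching the peptide concentrations. Both jars should also go for electron microscopy.

If only the fresh solution hurts, lactase must go in last. I will briefly sonicate 2.5–5 mM peptide in buffer, give it three days at room temperature, and spin at about 400,000 g for an hour at 4 °C. Throwing away that supernatant is essential, because it holds the leftover monomer. The fibers then get fresh buffer and lactase for 16–20 hours at 4 °C, followed by another spin.

My recovery figure will be total pellet activity over that of a matched free-lactase control. I will try both jars, since I cannot build a recipe on unpredictable aging.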